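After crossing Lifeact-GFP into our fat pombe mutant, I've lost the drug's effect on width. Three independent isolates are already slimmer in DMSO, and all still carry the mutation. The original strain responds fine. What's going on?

Most likely Lifeact-GFP is itself partly suppressing the phenotype, leaving little for the drug to correct. Lifeact competes with cofilin and other actin-binding proteins and alters actin dynamics in pombe in a dose-dependent way. Shape can improve even while actin patches remain abnormal. Three isolates behaving alike argues against a new suppressor, although they could share a modifier from the marker parent, especially one linked to the insertion. Also check auxotrophies, which can change growth and size.

To separate these, dissect tetrads and compare several mutant segregants with and without Lifeact, alongside both parents and an untagged wild type. Grow them to mid-log phase in the same medium, treat with DMSO or drug, and measure width at the septum in about 50 cells each using calcofluor. Compare the drug's effect (DMSO width minus treated width) with and without Lifeact across three independent cultures. If slimness always follows GFP, blame the reporter or something closely linked. If it segregates independently, it is background, so pick a fat, GFP-positive segregant and backcross it two or three times. Should that take too long, transforming Lifeact directly into the original strain tests the reporter without a cross.

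If the reporter is responsible, rely on untagged cells for width. For live imaging, use a weaker promoter and confirm that both the starting width and the drug response return. Other actin markers need the same check. The safest fallback is fluorescent phalloidin on the fixed original strain.

Keep the slim isolates, because suppression by Lifeact would hint that actin dynamics underlie the width defect. The drug could still act by another route, since cells already near normal width have little room to improve.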